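**A triple HA tag can disable a channel that blots at its expected size**

When one tagged ion channel construct must serve for blotting and functional assays, the number of epitope copies can matter. In human TRPM2 expressed in HEK-293 cells, a C-terminal 3xHA tag nearly abolishes the calcium response to H2O2. The protein still reaches the surface at its expected size, so validating it by blot or biotinylation alone can pass an impaired channel.

The 3xHA channel also gives only small currents at 0.6 mM ADP-ribose with 1 µM calcium, whereas untagged and single-HA channels respond well to less ADP-ribose. The tag is the likely reason, and recording them under matched conditions will settle that.

**Why the repeats matter**

The H2O2 response fails mainly because of the two extra HA repeats. They probably disturb the C-terminal NUDT9H domain, which human TRPM2 needs for gating. Whether their length, charge or conformation is responsible is unknown.

**Stop after one HA copy**

Put a stop codon immediately after the first HA copy. This largely restores the H2O2 response, and the channel gives robust currents at 0.2 mM ADP-ribose, though you should not assume full wild-type behavior.

Transfect tagged, untagged and mock cells in parallel, and compare Fura-2 responses to 10 mM H2O2. Compare current densities at matched ADP-ribose and pipette calcium too. Check that one HA copy is detectable on your blot. If it is faint, first try optimizing the blot or loading more protein rather than adding repeats.

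**Other channels and tags**

The artifact can run the other way. Sea anemone TRPM2 with 3xHA gains an H2O2 response that the untagged channel lacks, and shortening the tag reduces it. Test both stimuli, looking for gained as well as lost responses.

Don't assume that these effects carry over to unrelated proteins, other cells or other tags. Human TRPM2 tolerates a single C-terminal FLAG tag, for example. Check first before relying on a linker or a different tag position.

**Where triple HA still serves**

Triple HA works for simply detecting human TRPM2 on a blot, and for recording whole-cell ADP-ribose currents from sea anemone TRPM2. A vector with a downstream 3xHA tag is also fine when the insert keeps its own stop codon, because the tag is not translated.

If C-terminally HA-tagged human TRPM2 must function, use one copy followed by a stop, and validate it against the untagged channel.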